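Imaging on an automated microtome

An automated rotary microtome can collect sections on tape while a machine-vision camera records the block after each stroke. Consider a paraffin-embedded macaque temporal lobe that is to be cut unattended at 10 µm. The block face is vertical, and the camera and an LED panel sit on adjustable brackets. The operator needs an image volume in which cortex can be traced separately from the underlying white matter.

The lamp position matters most, and it must be settled before the run. A face-on camera sees buried tissue through the wax. Imaging the reflection exactly at Brewster's angle isolates the surface, but yields faint anatomy under strong knife marks, probably because the reflection mainly records the wax finish. The useful position lies slightly away from that angle.

Begin with the block's long axis horizontal. Place the camera and a broad, uniform panel on opposite sides at arctan(n) from the normal, where n is the refractive index. For paraffin this is about 57°. Set a polarizer on the camera to pass the s-polarized reflection.

Trim until gray and white matter are both exposed. Leaving the camera and polarizer alone, raise the panel a few degrees and aim it down at the block. Photograph that face at several offsets. Dominant stripes call for more offset, while visible buried tissue calls for less. Select the best contrast with negligible show-through, even though some stripes remain. Lock the brackets and identify the tissues anatomically, since their brightness order can reverse as the lamp moves.

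Use a telecentric lens, and correct foreshortening with an affine transform fitted to a grid photographed in the cutting plane. Align frames only by translation along the microtome's travel. For stripes, try both normalizing each column against its neighbors and masking their Fourier band while sparing the center. Add median filtering and keep the cleaner result.

Finally, inspect orthogonal views for smearing along the cutting depth, which suggests show-through, and compare boundaries with stained sections. If MRI is available, register it to the stack in 3D before matching sections in 2D.

Support for this lighting is qualitative and limited to a few brain blocks. No universal offset is established, so each instrument needs its own test frames.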